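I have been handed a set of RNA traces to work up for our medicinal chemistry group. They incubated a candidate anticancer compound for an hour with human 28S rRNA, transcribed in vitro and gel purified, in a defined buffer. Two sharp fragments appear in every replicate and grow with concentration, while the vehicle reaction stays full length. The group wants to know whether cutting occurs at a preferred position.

A hasty note blaming infection would send the chemists after something their experiment cannot contain. Sharp rRNA bands call for a Mycoplasma test when they come from treated cell cultures, where infection can replace the usual diffuse breakdown with discrete products. This substrate was made enzymatically and treated in buffer, so there were no cells to infect.

I can read the bands as evidence of preferential cleavage. I will check whether their lengths add up to the full transcript, plot the fraction cut against concentration, and locate the site by primer extension.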